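A rat that drops straight off a rotating rod after spinal injury is readily recorded as unable to balance. Many such animals simply make no attempt. The test requires cooperation as well as coordination, and entering refusals as zeros makes the group seem more disabled than it is.

A T cell receptor can similarly be judged blind to normal tissue because the cells carrying it make little of the cytokine TNFα. A marker of granule release nevertheless shows recognition, probably because it needs less stimulation. Each test loses true positives at a hurdle other than the one of interest.

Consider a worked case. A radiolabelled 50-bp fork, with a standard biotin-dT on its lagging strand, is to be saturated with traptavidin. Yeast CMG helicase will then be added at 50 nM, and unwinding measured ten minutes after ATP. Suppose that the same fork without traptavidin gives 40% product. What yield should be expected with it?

The assay counts a fork only if the helicase both engages it and traverses it. Traversal corresponds to coordination or recognition, while engagement is the additional hurdle, like cooperation or reaching the cytokine threshold. The analogy warns of an underestimate but cannot give its size. On this particular substrate, pre-binding costs about half, so expect roughly 20%. The probable cause is steric interference with loading, and reading it as failed bypass would invent a barrier.

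The remedy is to let loading finish first. Incubate 5 nM bare fork with CMG and 0.1 mM ATPγS for two hours at 37°C. Saturate with traptavidin, then add 2.5 mM ATP and excess biotin for ten minutes at 30°C. The yield should approach 40%. Keep traptavidin, because streptavidin, though stable on single strands, dissociates from this attachment in duplexes. Establish retention by exposing the bound duplex to free biotin under the same conditions without CMG.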